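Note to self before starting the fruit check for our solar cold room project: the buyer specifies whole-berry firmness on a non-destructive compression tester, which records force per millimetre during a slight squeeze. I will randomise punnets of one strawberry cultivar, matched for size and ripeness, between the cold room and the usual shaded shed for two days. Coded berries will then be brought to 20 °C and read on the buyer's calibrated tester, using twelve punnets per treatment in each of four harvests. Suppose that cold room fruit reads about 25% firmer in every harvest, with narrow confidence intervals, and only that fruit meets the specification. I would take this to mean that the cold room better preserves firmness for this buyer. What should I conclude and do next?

I am relying on a higher force per millimetre meaning that firmness has been preserved, so what else could produce it? A slight squeeze measures the stiffness of the whole berry, which depends on turgor as well as on the cell walls. The shed fruit could simply lose more water and go limp, while the walls soften equally in both places. That is quite plausible over two days, and humidity could then deserve as much credit as cooling.

Would that make my conclusion wrong? It would undermine a claim that cold slows wall breakdown, or that the berries resist a bite better. But I am claiming firmness for this buyer, who defines it by this very test. Firmness kept by retaining water counts, and the room's humidity is part of the treatment I am comparing with the shed. A puncture test or a weight loss series would help explain the effect without changing the decision.

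Could the reading itself be biased? Cold fruit can read firmer just because it is cold, but both groups will be brought to 20 °C. Size and ripeness affect stiffness, but I am matching them and randomising the punnets, and coding keeps the operator from favouring either group. Drying might toughen the surface of the cold room berries, yet strawberries have a thin skin, and I would expect water loss to lower their stiffness under gentle compression. That makes it a poor explanation for a 25% advantage.

Nor does luck look credible with twelve punnets per treatment and the same result in four harvests. I have no starting measurement, so I cannot say how much of the original firmness survives, but randomisation lets me say which storage leaves the fruit firmer.

If the results come out as supposed, I can be confident that our cold room preserves this cultivar's firmness over two days better than the shed, by enough to meet the specification. I will run the check as designed and, on that result, send the buyer the figures and start holding their fruit in the cold room.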